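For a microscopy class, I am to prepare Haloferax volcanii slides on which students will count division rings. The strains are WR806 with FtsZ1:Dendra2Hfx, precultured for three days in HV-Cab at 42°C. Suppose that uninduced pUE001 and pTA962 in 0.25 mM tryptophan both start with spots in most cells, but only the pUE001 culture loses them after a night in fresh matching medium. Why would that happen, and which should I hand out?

The cultures would have been different from the outset, despite having a similar proportion of spotted cells. Without inducer, stationary pUE001 cells contain several tiny spots that vanish within 12 hours of renewed growth. Induced pTA962 cells usually contain one big focus with about ten times the brightness, and about every second cell still has foci at 18 hours.

I can teach that as fact, but the reason is unsettled. Constant induction might overproduce the fusion, or the bright foci might depend on the higher-output pTA962 system, and the idea that they are aggregates has not been tested.

To show students the difference, I will photograph both stationary cultures with identical, nonsaturating settings that pick up the tiny spots. Supplemented plasmid-free cells will supply the background. They can then compare intensity, size and spots per cell along with frequency.

For ring counting, I will allow for faint signal and hand out pUE001 cells regrown for 12 to 18 hours, using 0.45 mM uracil, 0.16 mM thymidine and no tryptophan from preculture onward.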